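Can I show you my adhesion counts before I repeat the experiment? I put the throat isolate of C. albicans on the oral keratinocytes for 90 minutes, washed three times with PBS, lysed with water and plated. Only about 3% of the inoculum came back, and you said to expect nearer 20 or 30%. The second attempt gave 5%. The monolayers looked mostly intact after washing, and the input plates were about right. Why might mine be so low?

My best bet is that the Candida adhered and you aren't recovering it. By 90 minutes at 37°C, many cells have germ tubes, which stay stuck to the plastic and debris after water lysis. Those that do come off clump, and each clump gives just one colony. Try 0.1% Triton X-100 for five to ten minutes, scrape the whole well, pipette hard and pool with a rinse. Vortex just before each dilution.

The next possibility is that this isolate really adheres poorly. The 20 to 30% figure is a guide for a strain like SC5314, and clinical isolates can fall well below it, especially if they germinate slowly. Run SC5314 alongside, growing both overnight in YPD at 30°C and adding them in warm, serum-free medium.

You could also be losing cells during washing, since any patches of monolayer that lift take their Candida with them. Use fully confluent wells, run warm PBS with calcium and magnesium down the wall, and remove it by pipette. Keep the inoculum near 100,000 yeast per well of a 24-well plate, because overloading lowers the percentage bound.

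To tell these apart in one experiment, use triplicate wells, plate the pooled medium and washes as well as the lysate, and look under the microscope before washing, after washing and after harvesting. If fungi remain in the harvested well, or the fractions add up to far less than the input, the problem is recovery or clumping. If both strains end up mostly in the washes with little bound, suspect the washing or assay conditions. If SC5314 reaches 20% and yours stays at 5%, you have a real difference.

If the counts are still erratic, fix the washed monolayers, stain with calcofluor white and count fungi in ten or more random fields per well. That avoids recovery altogether and gives you the germination rate too, so it's worth setting up spare wells for it this time.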